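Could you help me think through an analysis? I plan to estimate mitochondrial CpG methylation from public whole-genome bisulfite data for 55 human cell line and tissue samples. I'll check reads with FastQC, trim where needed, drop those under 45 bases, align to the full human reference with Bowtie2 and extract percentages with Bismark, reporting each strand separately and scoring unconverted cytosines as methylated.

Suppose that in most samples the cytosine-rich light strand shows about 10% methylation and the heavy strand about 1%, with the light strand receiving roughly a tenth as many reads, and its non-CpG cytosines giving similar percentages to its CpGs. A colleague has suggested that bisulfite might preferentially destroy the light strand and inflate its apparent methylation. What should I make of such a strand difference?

Treat the difference as a probable bisulfite artefact. Your colleague's explanation fits well, and you should not report the 10% as light-strand methylation.

Bisulfite breaks DNA at unmethylated cytosines as it reacts with them, so the cytosine-rich light strand suffers most. Molecules that escape conversion also tend to escape breakage, and become overrepresented among the survivors. Your pipeline then scores their cytosines as methylated.

The size of the effect is about right. As a rough illustration, start with 1,000 copies of each strand, ten of which resist conversion. If the heavy strand survives, it reads as 1% methylated. If the light strand falls to 100 copies, including those ten, it reads as 10%. The strands start in essentially equal numbers, so your tenfold coverage gap indicates just this scale of loss. Similar CpG and non-CpG percentages point the same way, because conversion failure ignores sequence context, whereas mammalian methylation usually favours CpG strongly. Agreement across samples is little reassurance, since they share the chemistry.

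Check whether unconverted cytosines cluster within individual reads, filter reads with several unconverted non-CpG sites, and plot apparent methylation against strand coverage. I would expect much of the excess to disappear after filtering. Even the heavy strand's 1% is best treated as an approximate upper bound near conversion background. Establishing real methylation would need linearised mitochondrial DNA, an unmethylated control of the same sequence, and preferably a bisulfite-free method.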